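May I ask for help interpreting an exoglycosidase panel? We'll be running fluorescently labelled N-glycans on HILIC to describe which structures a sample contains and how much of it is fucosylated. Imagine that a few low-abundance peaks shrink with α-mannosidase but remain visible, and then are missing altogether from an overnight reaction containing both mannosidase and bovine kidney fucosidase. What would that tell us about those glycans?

Glycans with and without fucose can both produce that pattern, so it would leave their identity open. A terminal GlcNAc protects its arm from mannosidase, and minor fucose-free glycans of this kind can still disappear once the fucosidase is included. The effect is known in tsetse saliva, with the Sigma-Aldrich enzyme over 16 hours, for peaks of a few percent or less. With other samples or preparations, treat it as a possible source of overcounting and check. It probably reflects a trace of β-N-acetylglucosaminidase uncapping the arm, although exposed mannose might simply be trimmed further.

Begin by testing for the cap. Set up a separate 10 μL digest in 50 mM sodium acetate with Streptococcus pneumoniae β-N-acetylglucosaminidase and no other enzyme. After 16 hours at 37°C, compare it with an undigested control. Peaks that have gone end in GlcNAc.

Next comes the deciding measurement, mass spectrometry of the undigested glycans. Work out each composition, with fucose at 146 Da and GlcNAc at 203 Da. Do this for capped glycans too, since they can also hold fucose. Any fucose confirmed by MS/MS of this material is secure.

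To learn whether the reagent is responsible, incubate your pool with fucosidase alone and with no enzyme, copying the combined reaction's buffer, dose and time. If a glycan in question becomes 146 Da lighter, it had fucose. A 203 Da loss demonstrates glucosaminidase activity, and no change directs you to the mannosidase step or handling. Where you find side activity, I would first try a recombinant fucosidase or a briefer digest, then rerun the test and verify cleavage of a fucosylated standard.

Keep these peaks out of your fucosylation figure for now, and add each one only when its composition shows fucose.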